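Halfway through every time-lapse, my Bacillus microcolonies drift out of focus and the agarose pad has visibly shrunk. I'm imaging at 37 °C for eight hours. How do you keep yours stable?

Your pad is almost certainly drying out and carrying the cells out of focus as it shrinks, so sealing it is the main fix.

Cast 1.5% agarose in medium inside a Gene Frame, flattening it with a second slide. Cut it into strips a few millimetres wide, leaving air channels because Bacillus needs oxygen. Spot about 1 µL of cells, let it just absorb, and press the coverslip onto clean, dry adhesive. If cells stall or lyse once sealed, use fewer cells and more air space. Alternatively, put a pad 3 to 5 mm thick over the cells in a glass-bottomed dish, add wet tissue around the edge and seal the lid with Parafilm.

Any remaining drift is probably thermal, especially if it occurs early. Warm the enclosure, stage and objective for at least two hours, and give the mounted sample 20 to 30 minutes before setting positions near the middle of a strip. Use hardware focus lock if available, or phase-contrast autofocus over about 5 µm at each time point.

Try one overnight run with beads first. If the pad edge retreats, the seal is leaking and needs VALAP around it. If the pad holds but focus wanders, look at temperature cycling or a loose slide holder.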